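Lock a mistake into one part of a model, and fitting will spread it to the others.

Air quality scientists trace airborne carbon to its origins using chemical fingerprints. If gas burning is missing from their list of candidates, garbage fires can take extra blame, probably because the fingerprints overlap.

Chemists who set the energies of lone atoms from a molecular average distort the fitted forces between them. Their models can predict a valley where a hill belongs, probably because binding is too shallow. Both kinds of model still match their data well.

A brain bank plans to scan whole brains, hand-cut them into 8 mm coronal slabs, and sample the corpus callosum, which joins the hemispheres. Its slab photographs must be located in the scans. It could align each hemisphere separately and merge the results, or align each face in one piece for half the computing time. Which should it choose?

The cheaper route locks in a smooth surface, much as those models lock in sources or energies, and leaves image stretching to cover any error. But the hemispheres probably slip front to back as the cleft between them opens or closes. A plausible picture could then assign callosal samples to the wrong depth.

The bank should align twice, because one knife stroke doesn't guarantee one smooth surface in the scan. Each fit should use its own 3D hemisphere mask and finish by moving about 32 anchor points sideways and in depth simultaneously, with at least 6.5 mm of depth available. The two mappings should then be blended and, as that step has been judged only by eye, tested against independent landmarks.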